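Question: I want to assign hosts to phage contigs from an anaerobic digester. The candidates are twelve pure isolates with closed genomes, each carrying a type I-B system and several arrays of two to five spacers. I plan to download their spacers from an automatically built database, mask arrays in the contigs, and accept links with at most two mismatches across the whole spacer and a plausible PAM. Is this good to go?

Best answer: The usual objection is that arrays get binned with the wrong host, but closed genomes from pure isolates dispose of that.

I would look instead at how your queries were cut out. You are demanding an end-to-end match from sequences whose ends were inferred from very few examples. Whenever constant material is left on a variable query, each comparison pays a penalty unrelated to the quality of the real match.

Here the constant material would be repeat. The first and last copies are often degenerate, and when there are few others they probably pull the consensus short. Each leftover base has about a three in four chance of mismatching the phage, so just four would typically exceed your allowance. If they sit at the 5′ end, your PAM test also looks in the wrong place. You would lose true links and might decide that an isolate has no record of these phages.

How often this happens is unknown, but database spacers from short arrays can all include part of the repeat, so compare them with each other first. Fetch the arrays with their neighbouring DNA, group them by repeat family, and orient them using a characterized relative. Align distinct spacers at their 5′ ends, then at their 3′ ends. Where several terminal positions barely vary, transfer them to the adjoining repeat, up to the point where diversity begins. Check that the extended internal repeats match, and only then apply your two-mismatch rule.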